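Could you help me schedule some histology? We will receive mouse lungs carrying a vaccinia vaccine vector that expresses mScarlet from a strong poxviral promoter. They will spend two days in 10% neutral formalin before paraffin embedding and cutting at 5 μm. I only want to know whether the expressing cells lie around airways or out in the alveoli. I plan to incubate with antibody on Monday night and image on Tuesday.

You may have your answer on Monday. Strongly expressed mScarlet can remain fluorescent in lung processed this way, so the overnight incubation could be unnecessary.

Melt the wax at about 60°C. If any remains, try two 3-minute xylene changes, confirming on a spare that the signal survives. Pass the slides through 95% ethanol, 75% ethanol and distilled water, about 3 minutes each, and mount in aqueous antifade with DAPI. Leave out heat retrieval, which may quench the protein. Find the airways by DAPI, then expose the red channel just below saturation. Photograph a similarly inflamed, reporter-negative lung at identical settings.

Labs get different results, and some lose nearly all signal despite strong expression. Before relying on yours, compare one known positive section with an immunostained neighbor. You want cell-shaped fluorescence that clearly exceeds the negative and matches the stain. Should it miss many cells, use antibodies.

With that agreement in hand, map the remaining lungs unstained, saving an adjacent section from each for any weak, blank or doubtful result.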